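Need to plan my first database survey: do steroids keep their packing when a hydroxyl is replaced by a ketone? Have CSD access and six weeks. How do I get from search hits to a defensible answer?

Build matched pairs differing only by that substitution, and report the fraction that keep their packing.

1. In week one, search ConQuest for the steroid core, requiring 3D coordinates, R below 7.5%, organics only and no errors. Flag disorder, and separate hydrates, solvates and cocrystals.

2. In week two, generate pairs by converting each secondary alcohol to its ketone in RDKit and matching InChIs. Check stereochemistry by eye. Keep every polymorph but only its best determination, preferably at comparable temperatures.

3. In week three, pilot ten pairs in Mercury's Crystal Packing Similarity, using 15 molecules and 20%/20° tolerances, allowing molecular differences and ignoring hydrogen and bond counts and bond types. Then fix your definitions of retained, partial and different packing.

4. In week four, run everything. Confirm full matches with 30 or more molecules and inspect the overlays, since small clusters can miss different stacking.

5. In week five, compare hydrogen bonding, because the ketone loses a donor. Run a control substitution, such as hydrogen to methyl, for a baseline.

6. In week six, write up with Wilson confidence intervals, refcodes and the CSD version. Count each compound pair once, stating whether any polymorphs match.

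Count your pairs early. With fewer than about twenty, present case studies, since a percentage would be very uncertain.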